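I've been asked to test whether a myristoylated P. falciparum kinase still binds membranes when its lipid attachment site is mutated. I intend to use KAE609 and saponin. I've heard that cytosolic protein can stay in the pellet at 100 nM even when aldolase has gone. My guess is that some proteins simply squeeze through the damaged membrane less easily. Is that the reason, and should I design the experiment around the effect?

I should certainly design around it. Partial release at 100 nM and full release at 1 µM is established for one cytosolic enzyme, across different tags and with endogenous or episomal expression. My explanation, though, is only a possibility. A few parasites might instead stay sealed, holding too little aldolase to see. In either case I could mistake leftover mutant for lipid-independent binding.

For both wild type and mutant, I need synchronized 30–34 h trophozoites in normal-sodium medium and saponin validated for drug-dependent aldolase release. I'll give 1 × 10^7 infected cells per tube 0, 100 nM or 1 µM for 2 h, add 0.05% saponin and wash twice in PBS. EXP2 should stay, and aldolase should go only with drug. If it doesn't go, I'll check stage and saponin before touching the dose. Diluting the untreated pellet will tell me whether aldolase detection is sensitive enough.

I'll pursue lipid-independent binding, by imaging with organelle markers, only if the mutant remains at 1 µM with aldolase gone.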